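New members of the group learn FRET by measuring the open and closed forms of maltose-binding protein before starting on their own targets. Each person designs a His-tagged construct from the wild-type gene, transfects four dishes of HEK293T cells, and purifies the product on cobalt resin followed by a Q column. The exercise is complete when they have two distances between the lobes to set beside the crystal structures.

1. Add W340A before ordering your construct. With its original pocket, MBP from these cells is liable to arrive closed, apparently holding a host ligand that survives both columns despite the protein's modest maltose affinity. Weakening the pocket makes the open form accessible.
2. Close the mutant with 10 mM maltose. Its Kd is roughly 280 µM, so this gives 97% occupancy.
3. Titrate before calling the buffer reading open. Support for the carryover explanation is limited, and a saturable FRET shift of about the predicted size is your own proof of two states.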